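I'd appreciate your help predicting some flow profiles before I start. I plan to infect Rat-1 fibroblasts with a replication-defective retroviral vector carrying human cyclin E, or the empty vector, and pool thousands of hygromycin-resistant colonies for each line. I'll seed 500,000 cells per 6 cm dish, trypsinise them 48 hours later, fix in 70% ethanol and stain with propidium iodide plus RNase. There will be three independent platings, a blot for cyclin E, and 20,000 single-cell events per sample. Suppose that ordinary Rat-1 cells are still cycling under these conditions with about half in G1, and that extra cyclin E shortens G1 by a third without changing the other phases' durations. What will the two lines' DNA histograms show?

Both lines should show a 2N peak, an S-phase bridge and a 4N peak in the same positions. G1 should fall from about 50% in the vector pool to about 40% with cyclin E, while S plus G2/M rises from about 50% to 60%.

As a rough illustration, take an 18-hour cycle with 9 hours in G1. Shortening G1 to 6 hours gives a 15-hour cycle, of which G1 occupies 40%. Allowing for the excess of young cells in a growing culture gives almost the same answer. S and G2/M each gain about a fifth in relative share, although their durations are unchanged.

Could infection and hygromycin selection distort the baseline? They would have to leave a lasting effect, but the acute stress has passed by the time resistant colonies have grown out. Pooling thousands of colonies averages out insertion effects, and both lines undergo the same procedure. The vector pool should therefore resemble ordinary Rat-1 cells, and a ten-point shift should be readily visible with 20,000 events across three platings.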